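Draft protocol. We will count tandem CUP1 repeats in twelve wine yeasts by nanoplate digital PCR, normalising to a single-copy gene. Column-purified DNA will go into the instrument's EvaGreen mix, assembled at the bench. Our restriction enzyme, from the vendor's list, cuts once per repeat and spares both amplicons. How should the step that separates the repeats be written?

Comments. Unequal DNA yields are no concern, since the reference gene corrects for them. Look instead at whether an enzyme will be asked to work in a mixture designed for another reaction. Its rated activity may not carry over, and the next step runs regardless.

Here, an uncut array would enter one partition and count once, making a repeat-rich strain look ordinary. In QX200 EvaGreen Supermix, HindIII-HF and BamHI-HF barely cut in 15 minutes at room temperature, although both cut at 37 °C. Your mix may differ, but a recommendation doesn't establish that.

1. Prepare 22 µL reactions with your mix at 1×, 5.5 U of enzyme and about 140 ng of DNA.
2. Hold one at room temperature and one at 37 °C for 15 minutes.
3. Run a gel alongside uncut DNA and a digest in the enzyme's own buffer.
4. Adopt a condition matching that digest, or else digest separately and dilute into the mix.
5. Confirm the count against a predigested sample.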